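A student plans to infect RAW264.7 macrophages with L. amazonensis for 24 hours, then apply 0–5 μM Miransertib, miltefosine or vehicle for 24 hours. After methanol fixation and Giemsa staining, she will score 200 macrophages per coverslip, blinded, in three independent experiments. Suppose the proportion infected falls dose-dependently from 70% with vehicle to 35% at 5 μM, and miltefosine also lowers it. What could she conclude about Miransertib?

If I imagine this result proving misleading despite good vehicle and miltefosine controls, I look first at the cells that never reach the microscope. Miransertib inhibits Akt, which supports macrophage survival, and dead cells can wash off before fixation. Neither control would reveal that.

But she is scoring the proportion infected among 200 remaining macrophages, so losing cells indiscriminately would leave it at 70%. To reach 35% through cell loss alone, I would have to go from 70 infected and 30 uninfected cells to about 16 infected and the same 30 uninfected. That means losing over three quarters of infected cells while sparing all the others. Such selective killing seems unlikely in 24 hours at these concentrations, and losing more than half the monolayer should be conspicuous on the coverslips. Noting cell density and running a parallel viability assay would document this.

I also wonder about division, since RAW264.7 cells proliferate and can dilute their parasites. Akt inhibition should slow that growth, however, which would tend to keep the infected proportion higher. It doesn't explain the fall.

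I think she can conclude that Miransertib dose-dependently reduces established L. amazonensis infection in these macrophages, halving the proportion infected at 5 μM after 24 hours. Because treatment follows a day of infection, this mainly reflects reduced intracellular persistence rather than blocked entry. The experiment leaves open whether the drug acts through host Akt or directly on the parasite.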